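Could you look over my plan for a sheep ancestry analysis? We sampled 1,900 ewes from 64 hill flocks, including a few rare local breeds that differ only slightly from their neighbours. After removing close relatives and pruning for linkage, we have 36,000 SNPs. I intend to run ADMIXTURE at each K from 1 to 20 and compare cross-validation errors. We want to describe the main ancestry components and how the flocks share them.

The usual approach is to let K go modestly beyond the number of populations you expect, and its flaw appears when a large sample is clustered in BAPS. There, K is a ceiling that also limits how finely the search begins, so subtle little populations may be overlooked in every replicate. BAPS users must check against a flock-level score and may need ceilings in the hundreds.

You are using ADMIXTURE, which fits exactly the K you specify. It has no such ceiling, so your plan can go ahead.

1. Run each K from 1 to 20 with the --cv option and about ten different seeds.
2. Compare log likelihoods among seeds at each K, and retain the best fit.
3. Plot cross-validation error against K. Extend the range if the error is still falling at 20.
4. Examine ancestry proportions by flock at the minimum and at neighbouring values.

Report the range, the replication and the error curve. If several values of K perform about equally well, show them all and say which patterns persist.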